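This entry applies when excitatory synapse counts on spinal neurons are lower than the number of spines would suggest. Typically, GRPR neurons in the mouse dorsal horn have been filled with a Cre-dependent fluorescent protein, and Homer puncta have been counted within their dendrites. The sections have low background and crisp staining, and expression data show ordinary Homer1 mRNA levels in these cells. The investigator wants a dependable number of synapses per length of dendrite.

The likely explanation is that many synapses on GRPR neurons stain too faintly for Homer to be counted. Neither bright puncta nearby nor normal mRNA excludes this.

To fix it, co-inject Cre-dependent AAVs encoding PSD95-tagRFP and GFP, and perfuse about 18 days later. Count red puncta in spines and shafts, using only dendrites that express both constructs. Most spines should now contain one. Because extra PSD95 can alter synapses, confirm that the puncta face glutamatergic boutons and compare spine density with that of fill-only controls.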